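Within days of switching off an essential gene in mouse sperm precursors, you can find plenty of cells lacking the protein. Wait longer and those cells have died, leaving mostly ones that escaped deletion. You'd think the method had failed. A successful intervention can lose its evidence through turnover.

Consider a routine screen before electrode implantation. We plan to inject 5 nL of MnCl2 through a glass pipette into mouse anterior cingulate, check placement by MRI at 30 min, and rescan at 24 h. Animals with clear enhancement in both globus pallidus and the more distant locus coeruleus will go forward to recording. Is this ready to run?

Success is again being judged at a single late visit, when an early response may already have receded. The injection is our gene switch, and enhancement is our population of deficient cells. Nothing has to die here: manganese probably just clears faster than the emptying source replaces it. We risk rejecting well-connected mice for having faint brainstems.

The plan needs changing, because the farther target is the earlier one. The locus coeruleus enhances by 6 h and is declining by 24 h. The pallidum keeps accumulating signal, possibly through a relay. Take a baseline, keep the 30 min reference, and add a 6 h scan. Judge the locus coeruleus then, inspecting the adjacent ventricle so that spillover doesn't pass for transport, and judge the pallidum at 24 h.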